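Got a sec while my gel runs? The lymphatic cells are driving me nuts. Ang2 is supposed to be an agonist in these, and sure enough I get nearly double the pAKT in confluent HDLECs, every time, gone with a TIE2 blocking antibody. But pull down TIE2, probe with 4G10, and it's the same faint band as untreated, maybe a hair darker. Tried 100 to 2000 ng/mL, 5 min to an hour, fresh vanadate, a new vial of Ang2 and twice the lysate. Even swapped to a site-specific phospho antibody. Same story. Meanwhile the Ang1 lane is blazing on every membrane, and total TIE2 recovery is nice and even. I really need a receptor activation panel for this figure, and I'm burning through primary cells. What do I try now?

I'd stop optimizing the pull-down and image phospho-TIE2 at cell junctions. A weak agonist may activate only a small junctional pool, which an IP dilutes with the remaining receptor, even when Ang1 blazes.

Treat confluent chamber-slide wells for an hour with vehicle, Ang1 or your best Ang2 dose, with and without the blocker. Co-stain for phospho-TIE2 (Y992) and total TIE2, and image identically. Outline a few hundred junctions per condition, blind to the phospho channel, and compare background-subtracted phospho/total ratios across three independent experiments. The ratio matters because Ang2 can recruit TIE2 without activating it. Endogenous TIE2 in HDLECs may be too dim, so pilot with Ang1.

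A reproducible, blockable rise is your panel. Show the IP alongside it, quantified from existing unsaturated exposures, and pAKT/total AKT with and without the blocker, including isotype and antibody-only controls.

If staining is inconclusive, try one TIE2/phosphotyrosine proximity ligation experiment, with Ang1 and single-antibody controls. It uses few cells, though it also detects phosphorylated neighbors. If that's flat too, you can still claim that Ang2 induces TIE2-dependent AKT signaling with much less overall receptor phosphorylation than Ang1.

If you spend more cells, use them on TIE2 siRNA to confirm receptor dependence and staining specificity. For a downstream visual panel, stain a few wells for FOXO1 nuclear exclusion after about 30 minutes of Ang2, with and without the blocker.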